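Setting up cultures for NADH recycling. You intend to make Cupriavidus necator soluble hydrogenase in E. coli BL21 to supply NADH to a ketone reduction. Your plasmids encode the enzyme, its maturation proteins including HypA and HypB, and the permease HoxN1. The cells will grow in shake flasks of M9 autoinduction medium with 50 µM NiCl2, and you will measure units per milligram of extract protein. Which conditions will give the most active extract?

Change the nickel first. This enzyme needs added nickel, but in M9 autoinduction 1 µM is enough. At 25–100 µM you gain nothing or lose activity, and with HoxN1 the loss is substantial. Flasks grown only at 50 µM would never reveal that loss.

Results differ between labs: the same organism's regulatory hydrogenase, induced with IPTG, gains up to 100 µM, although that has little replication. The reason for the difference is unknown, so check your own strain.

1. Keep HypA, HypB and HoxN1. The permease doubles or triples activity at 1 µM, which extra nickel cannot do.
2. Prepare M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Stay with autoinduction, since IPTG gives only inactive subunits of this enzyme, on thin evidence.
3. Grow three flasks each at 0, 1, 25, 100 and 500 µM NiCl2, at 22–25°C.
4. Harvest 36–40 hours after inoculation, checking several time points, and record final optical density.
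5. Lyse under argon with 50 mM succinate. Together these stabilize the enzyme.
6. Measure H2-dependent NAD+ reduction anaerobically, including 5 µM NADH to remove the activation lag. Divide by the protein in the assay to get specific activity.
7. Plot specific activity and optical density against dose.

If every dose gives low activity, check induction, iron, harvest and lysis. If activity keeps climbing beyond 1 µM, take the lowest dose that gives full activity with acceptable growth. If it peaks or flattens at 1 µM, as expected for this system, replace the 50 µM in your recipe with 1 µM.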